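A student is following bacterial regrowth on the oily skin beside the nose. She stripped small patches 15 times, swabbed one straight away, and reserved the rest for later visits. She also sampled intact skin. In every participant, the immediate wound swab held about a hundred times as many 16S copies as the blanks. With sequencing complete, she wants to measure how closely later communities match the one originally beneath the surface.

**When does a fresh wound make a misleading baseline?**

It misleads when stripping leaves so few bacteria that contaminants dominate. On upper buttock, this happens by about 15 strips, so the reference is taken at about 10.

**Does that apply here?**

No. Her wound swabs far exceed the blanks. Laboratories report mixed results on depth, so check your own loads by qPCR.

**How should she proceed?**

She should keep each participant's immediate wound swab as the deep baseline and report weighted UniFrac distances to it, alongside distances to their intact surface.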